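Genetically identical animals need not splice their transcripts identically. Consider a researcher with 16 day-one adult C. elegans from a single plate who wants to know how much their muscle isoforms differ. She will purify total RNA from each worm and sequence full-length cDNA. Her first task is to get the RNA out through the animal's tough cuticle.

She should break the cuticle by force, with no prior digestion. The familiar warm soak in detergent and proteinase K can leave RNA substantially degraded at a normal yield, even when shearing and a column follow. Instead, each intact worm goes into guanidine-based RLT buffer with 1% beta-mercaptoethanol and is immediately bead-milled, initially twice for 2 minutes at 20–30 Hz, before column purification. Recovery is similar, and the RNA stays essentially whole. Because integrity is hard to verify in one worm, she should confirm it by electrophoresis of RNA from identically treated pools.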